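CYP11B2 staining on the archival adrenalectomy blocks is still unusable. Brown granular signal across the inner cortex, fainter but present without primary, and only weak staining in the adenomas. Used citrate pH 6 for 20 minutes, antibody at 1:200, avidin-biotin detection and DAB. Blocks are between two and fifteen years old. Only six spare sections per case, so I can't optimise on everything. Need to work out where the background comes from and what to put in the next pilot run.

My best bet is endogenous biotin, which is plentiful in adrenal cortex, with under-retrieval weakening the real signal. Lipofuscin and residual peroxidase could contribute.

I'll pilot on one recent aldosterone-producing adenoma with adjacent cortex, ideally a non-study block.

1. Haematoxylin alone will reveal lipofuscin. If present, I'll use a red chromogen.
2. Retrieval and DAB alone will reveal peroxidase, calling for ten minutes in fresh 3% peroxide.
3. Biotin-free polymer without primary should be clean if biotin was responsible.
4. Three sections will get polymer matched to the primary's species and fresh cuts where possible, with pH 9 retrieval for 20 minutes and antibody at 1:100, 1:200 or 1:500.

I want positive subcapsular clusters and negative fasciculata, then confirmation on an old block. If staining stays weak, I'll try overnight incubation, then another clone.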